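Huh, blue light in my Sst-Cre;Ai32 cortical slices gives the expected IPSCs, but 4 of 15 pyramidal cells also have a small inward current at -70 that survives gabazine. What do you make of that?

My best bet is ChR2 in some excitatory cells. Sst-Cre can label a few pyramidal neurons, and even transient developmental Cre switches Ai32 on permanently. Either those four cells express it themselves, or they receive glutamatergic input from cells that do.

Look at onset in your existing traces. A direct photocurrent begins well within a millisecond, with essentially no jitter or failures, whereas an EPSC usually starts after 2 to 5 ms and fluctuates. In the next affected cell, give a 500 ms pulse, which should produce a sustained plateau if the current is direct. Then add 10 µM NBQX and 50 µM D-APV, followed by 1 µM TTX. An EPSC disappears with the glutamate blockers, while a photocurrent survives everything. A fully recombined cell usually gives hundreds of picoamps under strong light, so a tiny direct current could instead be Cre-independent Ai32 leak, which you can test in Cre-negative Ai32 mice.

Less likely is a residual IPSC, and only if your chloride reversal is positive to -70 mV. It would reverse at that potential and disappear in 100 µM picrotoxin. A light artifact on the electrode is also quick to exclude, because it persists with the pipette in the bath. Shielding the silver wire usually fixes it.

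Check whether the four cells came from one animal or litter, and look at EYFP in fixed sections. Widespread expression suggests germline recombination, especially if a parent carried both Cre and Ai32. Exclude those animals and keep the alleles in separate parents.

If the current is glutamatergic and you only need IPSCs, keep NBQX and APV in the bath. Recording near 0 mV with a cesium internal minimizes both EPSCs and photocurrent, or you can subtract the gabazine trace from a small direct response. For circuit experiments that need excitation intact, I'd inject a Cre-dependent ChR2 AAV into adult Sst-Cre mice and wait three weeks, which avoids the developmental labeling.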